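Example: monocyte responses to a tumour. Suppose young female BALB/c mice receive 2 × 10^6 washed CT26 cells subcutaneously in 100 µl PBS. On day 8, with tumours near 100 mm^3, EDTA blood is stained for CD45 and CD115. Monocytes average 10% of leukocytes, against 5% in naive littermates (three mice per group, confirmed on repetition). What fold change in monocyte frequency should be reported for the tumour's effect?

What I am measuring is the share of CD45-positive cells that carry CD115, so I should ask what besides a tumour could move it. The naive littermates were never injected, and tissue injury can raise CCL2 and draw monocytes out of the marrow. If the tumour did nothing, would I still see 10%? That would need one needle puncture and 100 µl of PBS to keep monocytes doubled for eight days. Such a small injury should settle within a few days, and inflammatory monocytes circulate for only about a day. Washing removes most serum, and the cells are syngeneic. I would expect PBS-injected mice to sit near 5% by now, whereas the growing tumour is a continuing stimulus.

I also wonder about the denominator. A loss of lymphocytes could raise the percentage without adding monocytes, but the other leukocytes would have to fall by about half to explain it all, which is unlikely with such a small tumour. Neutrophil expansion is more plausible and would dilute the monocytes. Either way, the frequency remains valid as a frequency.

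I would report a twofold increase in monocyte frequency, from 5% to 10% of blood leukocytes, in day 8 tumour-bearing mice relative to naive littermates.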